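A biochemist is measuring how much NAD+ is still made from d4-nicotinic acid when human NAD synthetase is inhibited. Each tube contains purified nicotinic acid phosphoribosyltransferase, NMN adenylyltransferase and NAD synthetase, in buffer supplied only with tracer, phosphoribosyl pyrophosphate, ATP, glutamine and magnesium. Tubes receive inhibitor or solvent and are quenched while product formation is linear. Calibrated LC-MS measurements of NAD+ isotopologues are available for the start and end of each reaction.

Start with a balance over the reaction time t:

Change in total NAD+ = labeled synthesis + unlabeled synthesis − consumption.

In intestine lacking synthetase activity, the second term can carry almost the entire response. BST1 exchanges the labeled base of nicotinic acid riboside for unlabeled nicotinamide, so one must compare absolute unlabeled and total NAD+ with vehicle controls.

That exchange requires both a catalyst and nicotinamide. These tubes hold three purified enzymes, with no BST1 and no nicotinamide, and the tracer supplies every pyridine ring. Unlabeled synthesis is therefore zero apart from tracer impurity. With no NAD+-consuming enzyme, consumption is negligible too, leaving:

Change in total NAD+ = change in labeled NAD+.

Counting labeled product is thus correct. Expect M+4, since there is no redox cycling to remove a deuterium. Correct for natural abundance and tracer purity, call the labeled amount L, and calculate:

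v = [L(t) − L(0)] / t.

The fraction of production remaining is mean v(inhibitor) / mean v(solvent). Report it with a confidence interval from independent reactions.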